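A thin slice of gerbil cochlea contains only a few inner hair cells. It is therefore easy to miss that a "neuron-specific" synapsin promoter can label most of them after newborn injection, possibly because of the high local dose.

In zebrafish, a red reporter for macrophages also marks some neutrophils, another immune cell, at tail wounds. Without a second colour, both are counted together. Each label seems exclusive until the right cells are examined.

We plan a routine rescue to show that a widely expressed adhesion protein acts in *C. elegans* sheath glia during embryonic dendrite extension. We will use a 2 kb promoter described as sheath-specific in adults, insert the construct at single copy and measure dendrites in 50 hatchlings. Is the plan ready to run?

The glia correspond to the intended neurons or macrophages, and unexamined embryonic cells to the extras. If those cells express the construct, their rescue would be credited to glia. This promoter may be clean, but there is precedent for doubt. The "excretory-specific" *pgp-12* and *glt-3* promoters are active in other embryonic tissues, so *pgp-12* rescue at hatching leaves autonomy unproven.

First image a single-copy reporter of the exact fragment in whole embryos throughout extension. If other cells express it, find a cleaner driver for rescue or depletion. Should you use the ZF1 degron, include a tag-only, no-driver control for early degradation by endogenous ZIF-1, and use *zif-1(gk117)* if early somatic cells need the protein.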